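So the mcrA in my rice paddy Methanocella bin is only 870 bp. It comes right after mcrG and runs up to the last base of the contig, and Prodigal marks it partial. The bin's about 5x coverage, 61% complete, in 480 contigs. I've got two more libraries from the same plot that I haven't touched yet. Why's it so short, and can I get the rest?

It's short because the contig ends partway through the gene. A full mcrA is about 1,650 to 1,700 bp, so you have roughly the first half. Breaks like this are routine at 5x coverage, and your other libraries give you a good chance of recovering the rest.

Map both to your current assembly first to check that they contain the same population. If they do, coassemble all three with metaSPAdes, or MEGAHIT if memory is tight. A combined coverage of 10 to 15x should help considerably. Find the new contig by searching with your 870 bp, and rebin using coverage from all three libraries, which should also improve completeness.

While that runs, use tblastn with a full Methanocella McrA against your whole existing assembly. The other half may be on a short or unbinned contig. Paddy soil holds many related methanogens, so only accept a join supported by read pairs.

If the coassembly breaks at the same spot, suspect strain variation, and reassemble just the reads mapping near that end together with their mates. Failing that, PCR from your known sequence to a conserved downstream mcrA site and Sanger sequence the product to get most of what's missing.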